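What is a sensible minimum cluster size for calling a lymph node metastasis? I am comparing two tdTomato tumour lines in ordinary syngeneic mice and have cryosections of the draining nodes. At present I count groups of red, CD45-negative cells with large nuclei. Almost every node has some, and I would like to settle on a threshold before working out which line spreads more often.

No cluster threshold will be enough, because follicular dendritic cells fit your description too. They are CD45-negative, have large nuclei, form continuous networks and hold tdTomato from the tumour even when nothing has metastasised.

Restain with CD21/35 to reveal those networks and IgD to show the follicles. Throw out lacy red signal that tracks bright CD21/35, along with specks inside macrophages. Keep whole, nucleated cells with red-filled cytoplasm, and apply a prespecified cutoff to those. Also compare mice with similarly sized primaries, or the faster-growing line may merely appear more metastatic.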